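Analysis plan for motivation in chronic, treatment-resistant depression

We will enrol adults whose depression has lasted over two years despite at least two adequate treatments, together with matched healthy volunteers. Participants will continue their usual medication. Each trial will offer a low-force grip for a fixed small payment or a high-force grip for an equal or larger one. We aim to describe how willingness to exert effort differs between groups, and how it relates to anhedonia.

Rationale. Group means cannot distinguish a general shift in motivation from a minority who select high force throughout. In some largely medicated depressed samples, that minority is about a quarter of patients, around threefold its share among controls, and it makes patients appear more willing to work when effort earns nothing extra. Because the evidence is inconsistent across laboratories, we will measure its frequency in treatment-resistant illness directly.

Step 1. Before comparing groups, we will identify every participant who selects high force on all completed trials. We will tabulate numbers and percentages by group.

Step 2. For each participant, we will calculate the proportion of high-force choices at the lowest payment, the proportion at the highest, and the second minus the first. Anyone identified in Step 1 scores 1, 1 and 0, which raises the group's average level and flattens its response to reward.

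Step 3. We will estimate the patient-control difference in all three measures, with 95% confidence intervals, in the whole sample.

Step 4. We will repeat Step 3 after excluding the identified participants from both groups. The anhedonia correlations will also be calculated in both samples.

Step 5. We will set the results side by side and judge movement in the estimates and intervals. Exclusion reduces power, so a change in significance alone will not count as a changed effect. Any mixed model will also be fitted to both samples, as it has yet to be shown that such models deal adequately with this subgroup.

Interpretation. This comparison reveals which conclusions rest on the subgroup, without identifying the truer analysis. A high-payment deficit confined to the reduced sample will be described as provisional, since removing more maximum scorers from the patient group could itself produce it.

Reporting. If the subgroup is small and balanced and the estimates scarcely change, we will report its counts and retain the whole-sample analysis. Otherwise, we will present its rates and both analyses in the main results.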